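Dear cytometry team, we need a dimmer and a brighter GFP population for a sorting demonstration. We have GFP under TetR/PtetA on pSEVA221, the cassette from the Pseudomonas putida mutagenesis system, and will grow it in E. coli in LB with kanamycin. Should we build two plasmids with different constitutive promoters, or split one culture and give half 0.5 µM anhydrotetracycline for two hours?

Dear colleagues,

People often ask about inducer toxicity, but yours is a routine dose for these cells.

We did consider your reliance on repression for the dim sample, because anything that stays active when nominally off can wipe out a contrast. Fly neurons, for instance, can stay labelled despite a repressor meant to darken them. Your cassette can do much the same in EM42-derived P. putida, glowing almost fully without inducer. Labs report mixed results with Tet designs in that species, so constructs used there need individual checks.

That problem requires a host in which regulation fails, however, and yours is E. coli, where this very cassette and backbone are inducible. There is no need for cloning. Split a growing culture, add 0.5 µM anhydrotetracycline (about 200 ng/ml) to one half, and bring us both tubes after two hours.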